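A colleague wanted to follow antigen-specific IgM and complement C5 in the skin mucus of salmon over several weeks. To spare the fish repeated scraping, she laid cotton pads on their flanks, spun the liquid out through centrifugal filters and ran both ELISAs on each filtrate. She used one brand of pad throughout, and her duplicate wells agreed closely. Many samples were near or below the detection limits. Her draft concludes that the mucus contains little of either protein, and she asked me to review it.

Most people would do as she did and standardise on one absorbent. That makes handling consistent, but it does not ensure good recovery, because absorbents retain proteins selectively. In salmon mucus, cotton can lose both targets, medical wipes tend to preserve specific IgM but lose C5, and gauze tends to do the reverse. Even a steady proportional loss understates concentrations and can hide weak positives, so her conclusion is premature.

The evidence covers few products, so I recommended testing her own. She should scrape mucus from about twenty spare fish and split each sample into 300 µL aliquots. These go into 0.45 µm centrifugal filters holding comparable amounts of cotton, wipe or gauze, with one filter left without absorbent. After ten minutes at 13,000 × g and 4°C, she should assay both proteins against dilution curves, keeping matched aliquots on one plate.

Percentage recovery is 100 × absorbent concentration / control concentration. For each protein, she should resample with the material that gives high, consistent recovery in weak and strong samples.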